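A pharmacologist who finds a lipid-linked oligonucleotide in plasma's albumin-sized fraction naturally assumes that albumin carries it. Yet the peak can persist without albumin, possibly because scarcer proteins of similar size bind the drug tightly.

Likewise, a band on a brain blot may be reported as secreted amyloid precursor protein when it includes the full-length form. Both bind the antibody and migrate almost together. In each case, one position can house several occupants, and the familiar one gets the credit.

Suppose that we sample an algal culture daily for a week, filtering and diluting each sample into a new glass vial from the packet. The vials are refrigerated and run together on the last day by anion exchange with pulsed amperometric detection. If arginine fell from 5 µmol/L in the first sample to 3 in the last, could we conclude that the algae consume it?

The shared position here is the start of the chromatogram, where barely retained arginine is summed with anything beside it. Unwashed glass supplies such a signal, roughly 0.6 µmol/L when freshly filled and 2.5 after a refrigerated week. The earliest samples have waited longest, so this alone could create the decline.

Uptake would therefore be unproven. Although glass is usually suspected of adsorbing analyte, test it for added signal: fill a vial with water at every sampling and run these with the batch. A matching decline would implicate the vials. Then repeat the experiment in polypropylene, checking uninoculated algal medium for overlapping peaks too.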